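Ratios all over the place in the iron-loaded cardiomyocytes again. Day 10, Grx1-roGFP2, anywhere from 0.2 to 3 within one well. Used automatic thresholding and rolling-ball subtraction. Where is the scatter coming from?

Most likely it's the processing. Rolling-ball subtraction can remove real signal from broad cells, and automatic thresholds admit dim pixels, leaving you dividing by almost zero. Your 15-fold spread exceeds the sensor's roughly five- to eightfold range.

Plot ratio against raw 488 intensity. If the scatter fans out at the dim end, subtract a cell-free background instead, keep unsaturated cells at least three times background, and divide whole-cell means.

Next I'd suspect autofluorescence from iron-induced lipofuscin, especially at 405 nm. Image iron-loaded cells without sensor and mask any granules. If extremes follow cell edges, beating is misaligning the channels, so switch excitation line by line.

Finish a well with 1 mM diamide, wash, then add 10 mM DTT. Variation within those limits in responsive cells may be real. If dark, unresponsive cells are commoner with iron, prolonged redox stress might be disabling the sensor. Report them as unmeasurable, with counts per group, then image earlier and stain for 4-HNE at day 10.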